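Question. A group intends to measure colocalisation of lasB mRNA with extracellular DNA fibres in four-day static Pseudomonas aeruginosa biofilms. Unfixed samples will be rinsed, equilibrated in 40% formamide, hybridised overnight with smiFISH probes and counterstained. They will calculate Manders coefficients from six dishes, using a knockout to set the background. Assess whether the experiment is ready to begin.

Model answer. The design asks a probe to bind something that is already engaged with another molecule. Such targets are underreported because the partner takes up or blocks the necessary surface. Compare mouse TMC1, a protein that reaches the cell exterior but accepts little biotin label there, probably because the membrane and a salt bridge leave its lysines unavailable.

Here the fibres obstruct precisely the RNA that would count as colocalised. The coefficient will be near zero, and a real association will be missed. The knockout gives no warning, as its fibres will be equally dark.

The plan needs one more step, because extracellular DNA shields matrix mRNA until it is partly digested. Between rinsing and equilibration, apply RNase-free DNase I for 30 minutes at 37°C, to the knockout as well. Titrate each enzyme batch against an undigested reference, expecting to need 0.05–0.1 mg/mL. Fibres start to fragment at the upper end, so select the lowest dose that clearly labels continuous fibres, and use it for all six dishes.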